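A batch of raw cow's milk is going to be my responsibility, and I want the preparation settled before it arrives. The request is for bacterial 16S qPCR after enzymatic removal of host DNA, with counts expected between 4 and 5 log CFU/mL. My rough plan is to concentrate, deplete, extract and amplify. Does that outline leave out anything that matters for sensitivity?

It leaves out the casein, which will come down with my bacteria. I could dissolve it afterwards with a short, light EDTA treatment, as many people do. In this workflow, though, that puts the Ct nearly two cycles later than giving the whole milk a larger dose beforehand.

EDTA takes up the calcium that binds casein micelles together. Perhaps the early dose helps because less casein is left in the pellet to hinder proteinase K, or perhaps the extra reagent and contact time are what count. I don't have to settle that, since adding it early works in either case.

After the spin I can remove the fat and carry on with proteinase K/DNase depletion and the modified PowerFood extraction. My supply order just needs to allow for tenfold more EDTA.

So my outline gains a new first line. I will combine each 45 mL of milk with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE, and only then centrifuge for 20 minutes at 13,000 × g and 4 °C.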